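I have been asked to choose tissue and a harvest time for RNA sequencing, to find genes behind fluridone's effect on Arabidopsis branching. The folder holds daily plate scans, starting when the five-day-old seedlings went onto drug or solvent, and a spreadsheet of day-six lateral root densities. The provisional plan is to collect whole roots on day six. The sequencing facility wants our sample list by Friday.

Before choosing samples, I need to know which response they should explain. Fluridone adds laterals to root present at transfer and suppresses them on root made later. The spreadsheet blends these with slower elongation. Switching to totals could cancel the effects, and keeping only new growth would discard the induction.

So I will rescore first. Each starting length gives me an approximate boundary on later scans. I will record emerged laterals and length on both sides, day by day, against matching solvent zones, concentrating on days three and four. Extra laterals in the older part would establish a real increase.

That increase appears to follow temporary auxin excess. Auxin-responsive transcription can rise within about four hours, and root auxin is high at roughly 8 to 24 hours. Day-six RNA would probably reflect mostly carotenoid deficiency.

If the scans agree, I will propose pre-existing root at 4 and 24 hours, then old and new segments separately on day four, all with time-matched controls and without shoots. Timing may differ on our plates, so a quick qPCR of an auxin-responsive gene comes before sequencing.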